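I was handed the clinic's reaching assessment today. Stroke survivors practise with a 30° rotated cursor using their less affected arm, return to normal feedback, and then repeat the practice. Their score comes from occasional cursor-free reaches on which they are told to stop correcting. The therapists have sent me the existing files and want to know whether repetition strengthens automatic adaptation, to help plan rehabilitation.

My worry is that patients will remember where to aim and won't always switch that off. Their scores could then rise with no automatic improvement, and these files cannot separate the two.

I'll collect intended aim before every reach in both rounds and subtract it from hand angle. After equally long pauses, each round will close with ten cursor-free cycles aimed at the target. I need complete washout, but normal feedback itself dampens subsequent adaptation. Before blaming repetition for a decline, I'll compare against patients adapting for the first time after equal normal-feedback practice.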